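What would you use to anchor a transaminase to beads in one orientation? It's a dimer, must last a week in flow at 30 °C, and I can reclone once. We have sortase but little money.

I'd use your sortase to attach it covalently to glycine-coated agarose. Reclone with a flexible linker of 10 to 15 residues, the sortase motif and then a His tag at the C-terminus. Check a structure or model first to make sure that end is exposed and clear of the dimer interface, where the active sites sit. If it's buried, use protease-exposed N-terminal glycines and put the motif on the beads.

For the beads, couple a short peptide with N-terminal glycines and a C-terminal cysteine to iodoacetyl agarose, then cap with mercaptoethanol. A few milligrams of modest-purity peptide will do a small column. Avoid putting unprotected triglycine on NHS beads, since that consumes the amine sortase needs.

Offer 5 to 10 mg of transaminase per mL of beads, at 20 to 50 µM, in 50 mM HEPES pH 7.5, 150 mM NaCl, 5 mM calcium chloride and 0.1 mM PLP. Rotate at room temperature with 0.1 equivalents of an evolved sortase for two hours, or 0.5 equivalents of wild type overnight. Wash thoroughly with 0.5 M salt, because leftover sortase can cut the enzyme off again. A control without sortase will show how much is merely adsorbed.

Lasting the week will probably depend more on cofactor loss and dimer dissociation than on the anchor. Keep 0.1 to 0.5 mM PLP in the feed, wrap everything in foil, and avoid leaving the column in amine donor without acceptor. Many dimers will attach through only one subunit, so if activity falls and protein appears in the effluent, try a brief 0.05% glutaraldehyde treatment on a small portion.

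The same construct also binds directly to metal chelate resin, which is cheaper and reasonably well oriented. That may be all you need with a mild feed, though concentrated amines encourage leaching. If you need high pressure or much cosolvent, choose methacrylate beads instead.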